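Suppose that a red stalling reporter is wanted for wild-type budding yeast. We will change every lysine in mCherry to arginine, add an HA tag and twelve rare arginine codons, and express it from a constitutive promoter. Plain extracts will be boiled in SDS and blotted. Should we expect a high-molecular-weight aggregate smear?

The prediction assumes that an extensively edited protein has lost only what its designer meant it to lose. Yet the parts removed often support something else. Cutting a loop out of a DNA-copying enzyme, for example, can cripple it because a neighbouring DNA-contacting residue goes too.

Here the edit is aimed at ubiquitylation, and the possible casualty is mCherry's ability to accumulate. If that suffers, the blot will understate aggregation. This is only a suspicion for mCherry, but lysine-free GFP does accumulate poorly, perhaps through misfolding. With the same stall, it acquires alanine-threonine tails and shows no aggregates in plain extracts.

Tails are therefore plausible, but an aggregate smear cannot be counted on. Blot mCherry with and without lysines, each terminated by a stop codon before the stall. A much fainter lysine-free band marks a doubtful carrier, while matching bands justify a pilot. If colour is dispensable, use the lysine-free Protein A ZZ domain stalled on ribozyme-cleaved mRNA. It remains abundant without lysines, and that combination gives conspicuous aggregates.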